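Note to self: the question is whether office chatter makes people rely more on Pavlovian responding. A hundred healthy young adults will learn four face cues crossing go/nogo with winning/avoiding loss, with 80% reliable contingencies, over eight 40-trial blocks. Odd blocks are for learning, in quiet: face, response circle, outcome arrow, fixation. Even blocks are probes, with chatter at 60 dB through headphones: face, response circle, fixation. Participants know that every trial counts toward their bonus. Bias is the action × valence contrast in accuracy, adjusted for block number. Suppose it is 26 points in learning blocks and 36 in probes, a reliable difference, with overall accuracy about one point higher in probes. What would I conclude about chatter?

Start by laying the two kinds of trial side by side. A learning trial has a face, a response circle, an outcome arrow and fixation, all in quiet. A probe trial adds chatter, but it also loses the arrow. The ten-point rise in bias therefore accompanies two changes, and we need to ask whether the missing feedback could matter.

First, consider the other suspects. Probes always follow learning blocks, but adjusting for block number handles a steady practice trend reasonably well. Chance is an unattractive explanation for a reliable difference in a hundred people. Participants might stop trying when outcomes disappear, yet they know the bonus still applies, and their accuracy holds up.

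Does that steady accuracy make the blocks comparable? It does not, because Pavlovian bias helps on go-to-win and nogo-to-avoid trials while hurting on the other two. If bias is the gap between those pairs, a six-point gain on the first and a four-point loss on the second give exactly your results.

Now think about what the arrow does. Someone who wrongly presses for a reward cue, or holds back for a loss cue, usually sees a poor outcome, which keeps correcting the impulse. Without that correction, learned control may fade while the cue's pull remains. People may also stop exploring when there is nothing to learn and settle on their preferred responses, including biased ones. Either process could widen the contrast in complete silence, and a promised bonus prevents neither. Chatter could also widen it by occupying attention, but no block separates these explanations.

I would conclude that bias is higher in probes and that the effect of chatter is undetermined. I am very sure of that limitation, although the feedback explanation is itself only a possibility. Run the probes with and without chatter, in counterbalanced order and always without arrows, and let that comparison answer your question.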